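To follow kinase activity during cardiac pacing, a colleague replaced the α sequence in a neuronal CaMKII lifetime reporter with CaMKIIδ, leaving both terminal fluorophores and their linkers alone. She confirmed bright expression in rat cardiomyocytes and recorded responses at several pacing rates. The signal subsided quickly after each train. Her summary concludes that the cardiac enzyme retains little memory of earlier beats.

The linkers and tag positions were chosen for α, and nobody has checked that δ assembles with them. The equivalent β reporter appears to assemble poorly in cell-line lysate. This does not prove δ is affected, but memory of earlier beats relies on phosphorylation between neighbours in a holoenzyme. Stray subunits could glow normally and still forget quickly.

She should compare the reporter with singly tagged δ by fluorescence-detection size-exclusion chromatography, loading ultracentrifuged HEK293 lysates on Superose 6. Excess late-eluting material suggests failed assembly, provided a denaturing gel shows full-length protein. She should also pace cells carrying the reporter's T287A autophosphorylation mutant. That ought to decay faster, and matching decays would suggest her original already lacks sustained activity.

If sizing is abnormal, she should revise the linkers and repeat both the column and the pacing, since lysate cannot show how far native cardiac subunits compensate. For now, her summary should attribute the size and duration of the response to the reporter and list assembly as a possible explanation.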